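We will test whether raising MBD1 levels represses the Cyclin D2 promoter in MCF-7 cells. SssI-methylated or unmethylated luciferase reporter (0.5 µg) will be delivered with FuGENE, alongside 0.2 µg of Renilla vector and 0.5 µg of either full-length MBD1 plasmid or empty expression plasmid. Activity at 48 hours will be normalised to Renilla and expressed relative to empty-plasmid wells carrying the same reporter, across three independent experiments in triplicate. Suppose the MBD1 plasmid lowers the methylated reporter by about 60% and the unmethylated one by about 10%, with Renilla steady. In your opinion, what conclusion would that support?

SssI methylates every accessible CpG, so if the intact reporter was treated, the luciferase gene and backbone are methylated along with the Cyclin D2 promoter. A typical reporter has a few hundred CpGs outside its insert, and MBD1 bound at these could contribute to repression. That would matter for a claim about where MBD1 binds, or that it singles out Cyclin D2. The question here is whether extra MBD1 lowers output from this promoter construct and whether methylation is needed, and the comparison answers that wherever the protein sits.

The controls deal with the other likely explanations. Methylation alone will lower reporter activity, but each reporter is compared with its own empty-plasmid wells, so the 60% fall is additional to that effect. Total DNA is matched at 1.2 µg. Toxicity, poorer transfection or general transcriptional squelching should also depress Renilla and the unmethylated reporter, yet the first is steady and the second barely moves.

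Full-length MBD1 can also bind unmethylated CpGs through its third CXXC domain, so the 10% fall could be real. However, it is within ordinary transfection variability and should not be interpreted by itself. The informative result is the contrast between about 40% and 90% of control activity, which should be tested using the three independent experiments as the replicates.

If that contrast is consistent, it supports the conclusion that raising MBD1 levels represses the Cyclin D2 promoter reporter in MCF-7 cells, by about 2.5-fold, and that this repression depends largely on CpG methylation of the construct.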